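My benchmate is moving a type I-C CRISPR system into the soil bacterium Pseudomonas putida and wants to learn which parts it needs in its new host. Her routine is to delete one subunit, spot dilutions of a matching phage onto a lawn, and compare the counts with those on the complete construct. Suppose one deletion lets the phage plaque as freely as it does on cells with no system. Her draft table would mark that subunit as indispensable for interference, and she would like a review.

Most people would start with those spot tests, and they are good at detecting strong interference. They do not justify this table entry. In the E. coli type I-E system, a weakened variant can give no plaque protection while lowering target-plasmid transformation about tenfold. Whether type I-C behaves that way is unsettled, so her deletion counts as unresolved.

She should prepare an empty vector, a version with the protospacer and a functional PAM, and an escape version with one protospacer mutation that abolishes targeting. All must coexist with any guide plasmid. After inducing the cas genes, she should make both strains competent, electroporate 10 ng of each plasmid separately, and calculate selected colonies per microgram in at least three repeats.

In this new host, the complete construct must restrict the target, and the escape plasmid must transform like the empty one. A failure of either sends her back to induction and the DNA preparations.

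With those controls working, she should enter "residual interference" if the deletion strain loses colonies only with the target, and "undetectable under these conditions" if it shows no drop.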